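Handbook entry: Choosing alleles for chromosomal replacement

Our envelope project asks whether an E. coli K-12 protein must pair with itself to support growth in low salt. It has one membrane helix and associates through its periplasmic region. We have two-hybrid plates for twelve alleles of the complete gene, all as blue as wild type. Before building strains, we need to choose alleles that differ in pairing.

Rescore the alleles before choosing any.

1. Clone the entire periplasmic region without the tail, membrane helix or any signal peptide. This is the decisive step, because it puts the domain in the cytoplasm. Anchored fusions can stay blue despite real defects, possibly through membrane crowding or bridging by native partners.
2. Attach T18 and T25 at the N-terminus, where the anchor was. Mutate both, since both subunits will be mutant in your strain.
3. Require a strong wild-type signal over empty vectors. If there is none, or folding needs periplasmic disulfides or cofactors, use full-length crosslinking instead.
4. Spot mutants beside wild type and their anchored versions. Shortlist those that fade as free domains, even if they remain blue when anchored.
5. Immunoblot pale fusions, because degradation also removes color.
6. Crosslink a few affected and unaffected alleles as intact proteins in cells, because support for this approach is narrow and qualitative.
7. Build strains from both classes and measure growth, since weaker pairing can accompany either increased or decreased activity.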